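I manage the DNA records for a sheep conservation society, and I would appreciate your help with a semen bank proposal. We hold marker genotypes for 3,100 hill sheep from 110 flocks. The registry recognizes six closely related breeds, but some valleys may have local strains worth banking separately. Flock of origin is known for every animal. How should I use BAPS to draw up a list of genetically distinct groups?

Most people would allow perhaps 20 clusters, rerun a few times, and accept any consistent count under 20. Unfortunately, that allowance also determines how finely the sheep are split before optimization. Among 3,100 animals, a rare strain resembling its parent breed can stay absorbed in it every time.

I would do this instead.

1. Cluster entire flocks in repeated runs and write down the top log marginal likelihood (logML).
2. Cluster the same sheep individually, with the same markers and model. Under a uniform prior, the odds favouring the flock solution are exp(logML_flock − logML_individual). Odds above one mean that the individual search overlooked a better arrangement open to it.
3. Push the allowance up in big jumps, such as 100, 300, 500 and 800, until the individual score catches up and then improves no further. Also try the flock solution as a starting point if the software lets you.
4. Base your list on whichever partition scores best.

Heavily mixed flocks make an easy target, in which case rely on raising the allowance. Consult pedigrees too, since one ram's offspring can resemble a strain.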